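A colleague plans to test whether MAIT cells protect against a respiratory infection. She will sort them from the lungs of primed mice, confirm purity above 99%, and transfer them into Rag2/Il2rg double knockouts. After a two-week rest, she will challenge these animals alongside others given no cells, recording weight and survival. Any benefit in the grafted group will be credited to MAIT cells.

The plan needs a cleanup step after transfer. During the rest period, the few conventional T cells that pass the sorter will expand to almost a tenth of the graft, and they could contribute to any protection.

She should inject 0.1 mg of anti-CD4 and 0.1 mg of anti-CD8 intraperitoneally on day 2, repeat this on day 5 or 6, and stop. Conventional T cells then become undetectable. Although many MAIT cells carry these markers, the established graft still holds CD4+ and CD8+ as well as double-negative MAIT cells, and eventual MAIT frequency is little altered. The reason is unknown, and it shouldn't be taken to mean that none are killed.

Beforehand, she should share one sort between treated and untreated hosts, then compare tetramer-negative T cells and absolute subset counts at two weeks. If a coreceptor stain is missing, she must rule out masking by leftover antibody. The challenge should also include an antibody-only group.

I recommend proceeding with treated grafts once that pilot confirms purity, reporting all three subsets and any reductions.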